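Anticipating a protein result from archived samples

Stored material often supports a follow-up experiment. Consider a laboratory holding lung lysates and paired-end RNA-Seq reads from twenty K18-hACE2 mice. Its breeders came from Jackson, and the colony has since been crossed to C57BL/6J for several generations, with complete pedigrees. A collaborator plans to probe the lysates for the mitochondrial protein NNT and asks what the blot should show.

The C57BL/6J Nnt deletion removes internal exons but leaves the gene transcribed, so reads from inside the deleted region reveal an intact allele. Pedigrees cannot supply that evidence. K18-hACE2 has SJL/J ancestry, Jackson-sourced mice can carry intact Nnt, and backcrossing may leave littermates with different genotypes. The prediction must therefore be made mouse by mouse.

From a full-length transcript, extract exon 2, which both alleles retain, and exon 9, checking that it sits inside the deletion. For each exon, count the raw pairs in which either mate has an exact 31-base match.

Where both exons are clearly represented, predict full-length NNT. Where exon 2 is abundant and exon 9 is missing, check the depth first. Multiply the exon 2 count by the exon 9 to exon 2 ratio of similarly prepared carriers, and divide by two. If this is comfortably greater than five, predict no full-length band. Send marginal cases for PCR that detects both alleles. For any mouse still untyped, tell the collaborator that either outcome is possible.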